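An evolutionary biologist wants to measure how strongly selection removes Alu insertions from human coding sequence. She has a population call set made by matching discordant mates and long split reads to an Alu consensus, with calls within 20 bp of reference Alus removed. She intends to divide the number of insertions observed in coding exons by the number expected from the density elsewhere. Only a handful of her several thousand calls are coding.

Write the measured ratio as (T + F)/E, where T counts true coding insertions, F false ones, and E the expectation. Because T is tiny, even a small F makes selection look weaker. The origins of F determine the filter.

A read matches the consensus through ancestry, and Alu's ancestor is 7SL RNA. Existing 7SL loci can thus generate either kind of evidence, yet their srpRNA label keeps them outside an Alu mask. Hence remove all calls within 200 bp of 7SLRNA annotations.

Next, a fragment of length L can join unique sequence to a reference Alu up to L away. If L is unusual, the pair appears discordant and implies an insertion far beyond 20 bp. Hence remove pair-only calls within L of reference Alus, taking an upper percentile of the library for L. Long, uniquely anchored split reads have no dependence on L and are exempt.

Recompute E over the territory each evidence type retains. The widths are provisional, so check that call density flattens beyond them, and verify each coding call by PCR.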